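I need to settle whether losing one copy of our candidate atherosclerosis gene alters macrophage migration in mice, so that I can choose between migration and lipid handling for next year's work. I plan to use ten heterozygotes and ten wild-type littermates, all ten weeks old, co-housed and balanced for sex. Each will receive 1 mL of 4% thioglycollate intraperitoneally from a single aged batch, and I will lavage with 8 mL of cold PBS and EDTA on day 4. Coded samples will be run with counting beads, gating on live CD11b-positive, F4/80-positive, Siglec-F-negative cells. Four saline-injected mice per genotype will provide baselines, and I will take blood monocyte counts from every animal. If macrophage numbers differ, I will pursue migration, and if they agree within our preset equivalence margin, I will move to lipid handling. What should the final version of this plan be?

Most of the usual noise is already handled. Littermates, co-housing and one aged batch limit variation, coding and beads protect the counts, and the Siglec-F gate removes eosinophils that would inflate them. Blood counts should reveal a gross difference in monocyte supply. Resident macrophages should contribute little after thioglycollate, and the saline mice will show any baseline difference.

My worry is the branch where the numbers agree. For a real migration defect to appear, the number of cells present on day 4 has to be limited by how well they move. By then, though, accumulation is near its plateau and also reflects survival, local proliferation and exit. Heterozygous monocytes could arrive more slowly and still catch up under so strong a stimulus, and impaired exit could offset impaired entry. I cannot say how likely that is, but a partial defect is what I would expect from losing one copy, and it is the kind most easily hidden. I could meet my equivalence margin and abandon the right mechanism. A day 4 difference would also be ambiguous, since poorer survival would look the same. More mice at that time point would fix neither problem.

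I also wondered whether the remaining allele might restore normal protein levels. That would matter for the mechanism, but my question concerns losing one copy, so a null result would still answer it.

What result would actually entitle me to drop migration? It would have to come from an assay in which poor movement cannot cancel itself out. An earlier harvest would mostly report monocyte entry, so mature macrophages that move or leave poorly could still escape notice. I need to measure their movement directly, whatever the counts show, and the day 4 lavages should supply enough cells.

I will keep the cohort and load equal numbers of viable macrophages from each elicited mouse into coded transwells, with and without MCP-1 below, then count the cells on the underside. I will compare basal and stimulated migration separately, because dividing one by the other could hide a general motility defect. The mouse will be the unit, with an equivalence margin set beforehand.

A clear difference sends me to migration even if the counts agree. Equivalence in both transwell conditions and in the counts makes lipid handling the better bet, although movement within plaques remains untested. Anything else leaves the choice open.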